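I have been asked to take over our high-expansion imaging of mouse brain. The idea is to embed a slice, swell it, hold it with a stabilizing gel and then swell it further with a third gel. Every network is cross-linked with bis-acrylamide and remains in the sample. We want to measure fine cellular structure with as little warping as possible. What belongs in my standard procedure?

I shouldn't go straight from one casting to the next, because a set gel still carries vinyl groups that can polymerize. Quenching in between gives truer expansion of mouse brain. That comes from accumulated bench work, without a numerical comparison, and I will make it my default.

Each outgoing gel gets 2.5 hours of gentle mixing at 37 °C in 0.2% ammonium persulfate and 0.2% TEMED, in ultrapure water without monomer. Water washes follow, 30 minutes at 37 °C and then one at room temperature. I am writing this in before gels two and three.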